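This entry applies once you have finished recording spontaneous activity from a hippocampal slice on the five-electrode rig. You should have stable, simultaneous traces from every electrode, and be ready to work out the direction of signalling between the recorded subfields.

1. Treat partial directed coherence as provisional, because a few nonlinear links can create widespread false edges that survive phase shuffling.
2. Also run partial mutual information on mixed embedding (PMIME), which handles nonlinearity. Add each target's most informative lags until gains are insignificant; their channels are its drivers.
3. Distrust the whole linear map if it is much denser and conflicts, since errors spread.
4. Consider band-limited coupling, which can defeat PMIME. If it is also nonlinear, record “unresolved”.
5. Test both on matched, simulated networks, because other labs' outcomes vary.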